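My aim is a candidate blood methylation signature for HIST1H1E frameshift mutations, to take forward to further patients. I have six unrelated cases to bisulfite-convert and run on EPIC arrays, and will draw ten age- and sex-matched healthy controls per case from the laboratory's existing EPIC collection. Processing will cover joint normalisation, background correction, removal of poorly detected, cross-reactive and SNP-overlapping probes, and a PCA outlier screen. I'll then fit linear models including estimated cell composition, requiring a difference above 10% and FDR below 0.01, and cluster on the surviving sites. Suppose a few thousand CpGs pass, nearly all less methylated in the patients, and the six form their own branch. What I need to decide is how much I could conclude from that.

Let's ask what else could produce this pattern. Our cases are converted and run separately from the controls, so batch coincides with diagnosis, and joint normalisation cannot separate them. How big would the artefact need to be? It would have to shift thousands of filtered probes by more than ten percentage points, nearly all downwards. Routine batch differences on the same platform are mostly a few points. Incomplete conversion of our cases would make them look more methylated, the opposite of what we see. A gross processing difference could do it, but should show in control probes and overall intensity distributions. With those looking normal, batch may add some sites but is unlikely to explain the bulk.

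Blood composition could also shift many CpGs. We have matched age and sex and modelled cell proportions, so a residual effect this large is unlikely. Meanwhile, an altered linker histone is a plausible cause of widespread methylation loss.

Then we have the separate branch. We selected those sites because they distinguish these same people, so their clustering is expected. It shows that the six behave consistently, but provides no independent validation.

We can conclude that we have a credible, predominantly hypomethylated candidate blood signature associated with HIST1H1E frameshifts, which meets our aim. We cannot yet claim diagnostic accuracy, specificity against related disorders, or mechanism. We should fix the site list and take it forward to new patients, run alongside controls and cases of other chromatin disorders.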